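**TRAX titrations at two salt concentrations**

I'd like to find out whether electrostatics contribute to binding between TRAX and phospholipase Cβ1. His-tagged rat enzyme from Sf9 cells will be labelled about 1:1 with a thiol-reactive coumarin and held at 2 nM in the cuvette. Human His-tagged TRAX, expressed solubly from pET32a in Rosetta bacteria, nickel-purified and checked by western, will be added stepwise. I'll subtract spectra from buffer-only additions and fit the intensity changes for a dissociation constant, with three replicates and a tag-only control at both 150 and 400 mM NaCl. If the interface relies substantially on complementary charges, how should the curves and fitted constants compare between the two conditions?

Raising NaCl from 150 to 400 mM shortens the electrostatic screening length from roughly 0.8 to 0.5 nm, weakening attraction between complementary charges. More TRAX will then be needed to occupy half the enzyme.

TRAX has no activity assay to confirm its fold, but soluble expression is reassuring, and nothing here suggests misfolding. If part of the preparation were inactive, using it at both salt concentrations would inflate both apparent constants by a similar factor, leaving their ratio intact. The tag-only control covers binding by the fusion partner.

The 400 mM curve should therefore shift to higher TRAX concentrations and give a larger dissociation constant, plausibly by severalfold or more, while the tag-only traces stay flat. Compare fitted constants, since salt may also alter the size of the coumarin response, and use a quadratic binding fit if the constant approaches your 2 nM enzyme concentration. If binding weakens so much that the high-salt curve never plateaus, report its constant as a lower bound. Either outcome would support an electrostatic contribution.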